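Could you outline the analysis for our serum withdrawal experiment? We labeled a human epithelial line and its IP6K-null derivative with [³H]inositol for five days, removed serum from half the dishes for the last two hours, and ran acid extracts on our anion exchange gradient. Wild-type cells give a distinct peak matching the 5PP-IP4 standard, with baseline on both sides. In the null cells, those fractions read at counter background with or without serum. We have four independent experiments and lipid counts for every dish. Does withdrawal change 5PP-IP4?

Traces like yours arise because cells incorporate labeled inositol into their inositol phosphates, and IP6 kinases convert some I(1,3,4,5,6)P5 into 5PP-IP4. The column separates these compounds largely by charge, and the counter records all the tritium in each fraction, whichever molecule carries it.

That causes trouble when another labeled species shares the 5PP-IP4 position, which shows up as a remnant in cells lacking all IP6Ks. Your null cells read at background there under both conditions. With your line and gradient, the whole measurable peak is therefore IP6K-dependent, and you can analyze it in the usual way.

1. Subtract counter background from every fraction, since it can contribute appreciably to a small peak.
2. Set the integration window using the standard and the baseline on either side. Apply the same boundary rule to every run.
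3. Sum the counts in that window for each wild-type sample, and take the total as 5PP-IP4.
4. Divide that total by the lipid counts from the same dish to allow for differences in cell material and labeling. Check that withdrawal has not systematically shifted the lipid counts themselves.
5. Within each experiment, divide the normalized value without serum by the normalized value with serum. This gives four independent fold changes.
6. Plot all four, and calculate the mean and 95% confidence interval of their logarithms. Convert these back to ratios for reporting.

An interval lying wholly below one supports a decrease, and one wholly above it supports an increase. If it spans one, report the range of changes that remain compatible with your data. Show the null traces alongside the wild-type traces, because they document why you assigned the entire peak to 5PP-IP4.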